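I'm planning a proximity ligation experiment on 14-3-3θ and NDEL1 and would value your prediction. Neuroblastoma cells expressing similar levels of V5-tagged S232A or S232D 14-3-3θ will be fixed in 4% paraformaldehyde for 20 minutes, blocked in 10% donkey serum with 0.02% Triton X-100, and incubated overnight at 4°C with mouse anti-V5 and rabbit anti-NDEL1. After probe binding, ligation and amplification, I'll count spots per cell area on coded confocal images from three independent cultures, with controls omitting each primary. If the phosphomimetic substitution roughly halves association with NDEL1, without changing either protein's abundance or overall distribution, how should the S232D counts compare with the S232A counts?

I picture a tagged 14-3-3θ dimer binding and releasing phosphorylated NDEL1 until the fixative arrives. Over the next few minutes, crosslinking traps the proteins in place, so the overnight incubation gives the weaker complex little chance to fall apart. The substitution is encoded, so phosphatases cannot erase it during handling. Fixation may capture some passing encounters, but both variants get the same treatment, and promptly fixed cells should preserve their difference.

Next the antibodies arrive, and I wonder whether anti-NDEL1 might land on something else, such as the related NDE1. Since 14-3-3 has many partners, that could give spots, and omitting a primary would not reveal it. To hide the effect, though, such spots would have to dominate. If an unchanging background made up a fifth of the S232A signal, a true halving would read as 0.6, and even at half the signal it would read as 0.75. Nothing here suggests such a poor antibody, and an NDEL1 knockdown would measure its contribution if it is unvalidated. Chance proximity adds a similar floor, which should be matched because abundance and distribution are unchanged.

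Finally, each detected pair grows into a spot far larger than the proteins themselves. With overexpression, crowded spots could merge and undercount S232A. But only a small fraction of complexes yields a spot, and serious merging would be visible in the images. While spots remain discrete, counts should track association reasonably well.

I therefore expect S232D to give roughly half as many spots per cell area as S232A, perhaps slightly more than half because of background. As a rough illustration, 40 spots in an S232A cell would correspond to 20 to 25 in an S232D cell of the same size, with both omission controls close to zero.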